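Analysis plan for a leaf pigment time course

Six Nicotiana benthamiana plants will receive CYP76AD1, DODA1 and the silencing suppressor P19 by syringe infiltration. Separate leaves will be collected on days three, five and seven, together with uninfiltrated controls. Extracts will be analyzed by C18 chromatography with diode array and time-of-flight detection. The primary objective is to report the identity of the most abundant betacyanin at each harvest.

We anticipate gomphrenin I rather than betanin, because glucosylation is left to the host, which probably targets betanidin's position 6 over position 5. Signals at m/z 551 and 538 nm are common to both and will serve only to locate candidates.

Each run sequence will include resolved standards of both isomers. Naming a peak will require matching retention time and, when each standard is spiked separately, enlargement without splitting by just one. As prior evidence is limited, we will verify every harvest and report unmatched peaks as unassigned.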